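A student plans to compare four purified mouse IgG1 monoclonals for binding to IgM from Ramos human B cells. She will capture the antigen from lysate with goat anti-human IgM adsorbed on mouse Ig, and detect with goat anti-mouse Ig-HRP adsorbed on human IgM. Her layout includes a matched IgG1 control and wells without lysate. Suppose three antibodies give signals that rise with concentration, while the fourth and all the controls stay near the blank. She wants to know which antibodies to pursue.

Question 1. When can a positive in this sandwich merely reflect antibody class, and does that apply here?

Answer. The trouble arises when samples contain mouse IgM and the detector sees it, as in a screen of untyped hybridoma supernatants. IgM-secreting clones then score positive across the board, despite adsorption of both reagents. Her samples, however, are purified IgG1. Whether the false signal comes from recognition by the capture serum or from IgM sticking in the well, it requires mouse IgM, and she is adding none. She can read the assay normally.

Question 2. How should she carry out the comparison?

Answer. She should coat the plate with the intact goat antibody, wash and block it, then add lysate to the test wells and lysis buffer to the antigen-free wells. After incubating and washing, she should add replicate dilution series of the four antibodies and the IgG1 control at matching concentrations. She then incubates, washes, adds the conjugate, and incubates and washes once more. Finally, she develops all wells for the same time, stops the reaction and plots blank-subtracted absorbance against concentration.

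A parallel protein G assay on a F(ab')2 coat is unnecessary. Its purpose in a hybridoma screen is to remove signals from IgM clones, and her panel has no such signals to remove.

Question 3. What would the supposed readings justify?

Answer. The flat isotype control would show that IgG1 in general is not being retained at these concentrations. The blank wells without lysate would show that the three signals depend on lysate material. Together with the rising curves, these controls support calling the three antibodies binders in this assay. The fourth would show no detectable binding under these conditions. She should keep her usual detector and take the three positive antibodies on to routine specificity testing.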